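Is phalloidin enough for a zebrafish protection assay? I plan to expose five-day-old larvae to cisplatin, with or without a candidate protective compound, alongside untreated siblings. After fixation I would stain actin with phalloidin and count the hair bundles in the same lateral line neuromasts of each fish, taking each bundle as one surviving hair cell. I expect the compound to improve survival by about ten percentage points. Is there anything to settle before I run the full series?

Best answer: First find out whether each bundle has a cell under it. In cochlear explants from newborn CD-1 mice, 5 μM cisplatin for 48 hours leaves somewhat under a tenth of outer hair cells with a bundle but no detectable body. Whether neuromasts do this is an open question. If they do, those remnants could inflate or hide a benefit as small as yours.

Take a few larvae from each of your three groups. Stain them with phalloidin, a nuclear dye and a hair cell body marker validated in zebrafish. Focus down through each neuromast and, for each group, divide the number of bundles lacking a body by the number examined. If a healthy nucleus sits under an apparently empty bundle, above the supporting cells, try a second body marker before scoring that cell as lost.

If the fractions are alike across groups, or small beside ten points, use phalloidin alone for the comparison. Otherwise, start by counting only cells with both bundle and body, in the same neuromasts in every group.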